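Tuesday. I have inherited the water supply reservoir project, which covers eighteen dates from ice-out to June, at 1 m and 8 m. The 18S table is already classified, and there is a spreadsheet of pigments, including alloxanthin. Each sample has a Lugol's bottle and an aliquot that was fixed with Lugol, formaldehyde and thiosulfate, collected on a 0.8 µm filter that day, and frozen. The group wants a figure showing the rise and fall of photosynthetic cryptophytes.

These reads come from ribosomal genes, which cells carry with or without a chloroplast. The genus column only tells me which reference a sequence resembles. I could delete CRY1 and Goniomonas in a minute, but other aplastidic cryptophytes seem to land under Cryptomonas or Teleaulax/Plagioselmis. If they were plentiful after ice-out, I would draw an algal bloom that never happened.

So the figure has to come from the bottles and filters, and I need to book the microscope first.

I'll settle the Lugol's samples and count and measure the cryptophytes with chloroplasts. Multiplying cells per milliliter by mean volume for each taxon, then adding, gives me biovolume.

Next comes CARD-FISH, to label the cells fluorescently, with CryptoB on one piece of each filter and a CRY1 probe on another. I must check what else those probes match. I'll also process a known phototroph, because faded chloroplasts would make algae look like heterotrophs. After DAPI staining, every positive cell gets a yes or no for chloroplast autofluorescence.

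My plastidic concentration will be the yes count divided by all DAPI-stained eukaryotes, times total eukaryotes per milliliter. The no count gets the same treatment. Taking CRY1 away from that tells me how many heterotrophs a CRY1 exclusion would miss.

Each depth gets its own panel, with plastidic cells as the main line and aplastidic cells and reads beneath. Then I'll see whether peak dates and heights follow alloxanthin. A read peak lacking both pigment and plastidic cells would point toward heterotrophs, though copy number or a decline in other taxa could also be responsible.

Could I count three dates and rescale the rest? No, because the plastidic share moves through spring, and cell shares aren't read shares.

I should word the explanation cautiously. The evidence is thin, and the hidden cells' identity is inferred. My own counts will show whether they are common here.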